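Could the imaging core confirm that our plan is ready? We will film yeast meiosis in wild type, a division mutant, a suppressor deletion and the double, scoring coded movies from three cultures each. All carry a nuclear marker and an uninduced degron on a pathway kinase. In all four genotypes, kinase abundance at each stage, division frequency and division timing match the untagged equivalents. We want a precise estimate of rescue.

Scorer bias would be the common objection, but coding the movies deals with it.

You do have a modified protein inside the pathway being tested. That can mislead when the modification depletes the protein and mutants feel the loss more than normal cells do. An idle degron on Ndt80, for instance, can reduce it about tenfold without the auxin receptor TIR1, sparing the wild type while suppressing spo13Δ, so sharing a tag proves nothing.

For that to distort your estimate, though, tagged and untagged strains would have to differ. Yours agree in both protein level and mutant behaviour, which is the evidence needed to call a tag neutral here.

Go ahead with the four strains. Subtract the division mutant's rescued fraction from the double's, estimate uncertainty across cultures, and attribute the difference to the deletion.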